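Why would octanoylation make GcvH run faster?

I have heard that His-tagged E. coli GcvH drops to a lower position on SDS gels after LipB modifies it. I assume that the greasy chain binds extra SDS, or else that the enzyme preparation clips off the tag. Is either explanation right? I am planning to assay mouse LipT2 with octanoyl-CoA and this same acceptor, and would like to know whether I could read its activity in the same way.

You can read it in the same way. The shift occurs with mouse LipT2 and octanoyl-CoA, just as it does with LipB. On 12% SDS-PAGE, the octanoylated acceptor runs visibly ahead of the apo protein, even though it has gained only 126 Da on about 16 kDa.

Clipping is ruled out, because mass spectrometry shows the ordinary increase for one octanoyl group. Beyond that, the cause is unknown. Extra SDS binding is a guess, and I would not present it as the explanation. You do not need a mechanism to use the assay.

Incubate the tagged GcvH with LipT2 and octanoyl-CoA under your chosen assay conditions, and carry an identical sample without LipT2 through the same incubation. Stop both with SDS loading buffer at a final strength of 1×. They can be stored at −20 °C.

Use a 12% gel, since that is the percentage for which the separation is established. Put untreated apo-GcvH, the no-enzyme sample and the reaction next to one another at equal acceptor loading, then run and stain. The controls mark the position of the substrate. Product lies beneath it, so partial conversion gives a pair of GcvH bands with the modified form at the bottom. Predicting from mass alone would lead you either to skip the gel or to label that pair the wrong way around. Native PAGE at 12% also reveals product, but gives less distinct forms.

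If you want an approximate extent of reaction, calculate lower / (upper + lower) from the band intensities and calibrate it with mixtures of known composition. Without that, the result is qualitative.

For your activity question, take a lower GcvH band that appears only when LipT2 is present as octanoylated product, and score the enzyme as active.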